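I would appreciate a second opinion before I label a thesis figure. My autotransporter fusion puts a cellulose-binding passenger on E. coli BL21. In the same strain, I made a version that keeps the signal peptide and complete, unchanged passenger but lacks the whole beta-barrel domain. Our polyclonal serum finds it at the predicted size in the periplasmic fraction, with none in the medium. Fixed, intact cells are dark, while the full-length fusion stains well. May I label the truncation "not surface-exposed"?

Yes, that label fits. I would hesitate if you had substituted a residue within the passenger of an otherwise complete autotransporter. Such a protein can reach the surface and blot normally yet escape polyclonal staining, apparently because its fold conceals the epitopes. It would need an independent test of exposure.

Your passenger is unchanged, and you have removed the domain that it needs to cross the outer membrane. Finding it in the periplasm is just what that deletion predicts, so you can read the dark cells in the usual way.

For the figure, induce the full-length, truncated and empty-vector cultures together. Fix and stain them without permeabilization, and image them at one exposure, with phase contrast panels to show that the dark fields contain cells. Put the blot from those cultures alongside, including your fractionation markers, so readers can see that the truncation was made. Then state that it is expressed but does not reach the surface. Tagging and protease shaving are unnecessary for this claim.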